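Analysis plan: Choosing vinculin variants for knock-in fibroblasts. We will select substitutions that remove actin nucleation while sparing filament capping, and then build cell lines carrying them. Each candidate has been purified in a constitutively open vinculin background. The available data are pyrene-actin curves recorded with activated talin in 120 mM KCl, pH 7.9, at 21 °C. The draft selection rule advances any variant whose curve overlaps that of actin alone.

These curves combine cell-like salt with a cool, alkaline buffer. There, even the parent complex may fail to nucleate, so the draft rule could advance harmless substitutions. Selection will therefore use new measurements.

The primary condition will be 100 mM KCl at 37 °C and pH 7.0, adjusted warm, because warmth and lower pH together can offset the loss caused by salt. We will pilot actin at 1.5–2.5 µM and reduce it if the lag is unmeasurable.

The endpoint will be maximum slope divided by that of matched actin alone. Every session will include the single proteins and parent complex, and ranking will proceed only if the parent clearly stimulates assembly.

Each preparation will also be tested in 25 mM KCl, pH 7.8, at 20 °C. Variants inactive in both conditions will need preparation and activation checks before being called defective.

Finalists will undergo TIRF filament counting, retesting with profilin and a separate capping assay using about 100 pM spectrin-actin seeds. Conclusions will cover only activated constructs at the tested salt concentration.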